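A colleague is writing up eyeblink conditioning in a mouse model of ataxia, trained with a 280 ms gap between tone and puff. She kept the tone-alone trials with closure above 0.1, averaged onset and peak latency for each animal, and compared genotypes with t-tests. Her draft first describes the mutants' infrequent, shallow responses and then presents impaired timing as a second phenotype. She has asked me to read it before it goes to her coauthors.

The second claim may just restate the first. A 0.1 criterion accepts minor lid movements that occur at arbitrary times, and these weigh more heavily in animals that seldom produce a learned response. They can distort both onset and peak, and her per-animal averages discard the trial sizes needed to notice this.

I would ask her to return to individual trials with quiet baselines and graph amplitude against latency by genotype. Small events spread across the whole window are the warning sign.

Most importantly, she should replace each t-test with `latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`. Amplitude must not be centered within animal or genotype, and the genotypes need a shared amplitude range.

She should then repeat the comparison, along with per-mouse coefficients of variation, using a blindly chosen criterion that excludes the small events. The model without amplitude also belongs in the paper, because adjustment may absorb a true deficit. The second phenotype is defensible if large mutant blinks remain mistimed beside equally large control blinks.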